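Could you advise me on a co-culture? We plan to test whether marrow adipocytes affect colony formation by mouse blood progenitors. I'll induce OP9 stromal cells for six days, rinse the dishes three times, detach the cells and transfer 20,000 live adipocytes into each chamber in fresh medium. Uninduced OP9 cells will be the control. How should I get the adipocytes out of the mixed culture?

People usually ask first about carryover of induction drugs, but your rinses and fresh medium address that.

I'd concentrate on the moment when you keep one portion and bin another. Such steps select by physical behaviour, and the most interesting members of a population may behave like the rubbish. Bacteria on seedling roots are a good example: strains that form thick clumps lose much of their growth in the rinse, and so score as mediocre colonizers.

If you skimmed, as one does with fat tissue, your equivalent of those clumps would be adipocytes in the pellet. You might transfer hardly any and conclude that they have no effect on blood progenitors.

In fact, the pellet is where you should expect them. After six days of induction, OP9 cells of all stages sediment together, covering about 7–40 µm. Certain other cultures, such as human marrow stroma, can produce floating adipocytes, and I can't tell you why, as it hasn't been worked out.

Put aside a little unspun suspension, centrifuge gently, and look at both ends of the tube before discarding either. Take and wash a surface layer if there is one, but plan on gentle size separation through a micropillar array, calibrated on your cells to about 19 µm. Avoid conventional fluorescence sorting, which at 20 psi can lose essentially everything above 30 µm. Reconcentrate gently, compare the large cells with your unspun sample, and then count out your 20,000.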